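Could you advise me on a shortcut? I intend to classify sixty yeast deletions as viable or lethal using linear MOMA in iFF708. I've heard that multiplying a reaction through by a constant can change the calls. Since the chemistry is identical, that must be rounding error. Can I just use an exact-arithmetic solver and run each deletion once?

Each call comes from minimizing summed flux changes, and multiplying a reaction by ten makes its changes ten times cheaper. Exact arithmetic keeps that weighting, so lethality can still flip.

Give a few reactions on rival routes different multipliers, divide their bounds and reference fluxes to match, and compare optimal growth and flux ranges in the original units.

To cancel the multipliers, minimize Σ|mutant turnover − wild-type turnover| over intracellular metabolites, turnover being total production with reversible reactions split. That doesn't guarantee correct biology, but it removes the dependence. Keep your solver and change the objective.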